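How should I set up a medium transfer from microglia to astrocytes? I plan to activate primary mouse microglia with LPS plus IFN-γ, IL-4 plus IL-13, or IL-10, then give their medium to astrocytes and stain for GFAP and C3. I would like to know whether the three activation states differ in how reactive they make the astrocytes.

Above all, save the medium from the activation period. People usually discard it, wash the cells and collect afterwards, which can hide a difference. With macrophages from one human monocytic line, medium from the first 24 hours gives subset-specific compaction of fibroblast gels, whereas the next day's medium shows no clear subset differences. Whether microglia and astrocytes behave similarly is something you need to check.

1. Harvest at 24 hours, wash, add medium without activators, and harvest again at 48 hours.
2. Incubate each set of activators in cell-free medium for 24 hours. Your first harvest carries these agents over, so you need to see what they do to astrocytes directly.
3. Stain astrocytes given early, late, activator-only and plain media, all at the same serum concentration.
4. If the late harvest distinguishes the states, use it. If only the early one does, and activators alone fail to reproduce its effect, continue with the remaining steps.
5. Measure secreted factors in three batches of early medium per state. TNF-α, IL-1β, IL-18, MCP-1 and TGF-β are starting candidates, to which you should add those relevant to astrocytes. Mix recombinant factors at their mean concentrations and test them without activators. This is workable in the macrophage gel assay, although such mixtures lack vesicles, lipids and unmeasured proteins, and may not distinguish the two M2-like states.
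6. Add the activators back to part of each mixture at your activation doses. The macrophage recipe uses 100 ng/mL LPS with 20 ng/mL IFN-γ, 20 ng/mL each of IL-4 and IL-13, or 50 ng/mL IL-10. Resemblance to early medium supports your mixture only if activators alone resemble it less closely.

For your first run, plate enough astrocytes for all ten conditions in step 3, and freeze spare early medium for the cytokine assays.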